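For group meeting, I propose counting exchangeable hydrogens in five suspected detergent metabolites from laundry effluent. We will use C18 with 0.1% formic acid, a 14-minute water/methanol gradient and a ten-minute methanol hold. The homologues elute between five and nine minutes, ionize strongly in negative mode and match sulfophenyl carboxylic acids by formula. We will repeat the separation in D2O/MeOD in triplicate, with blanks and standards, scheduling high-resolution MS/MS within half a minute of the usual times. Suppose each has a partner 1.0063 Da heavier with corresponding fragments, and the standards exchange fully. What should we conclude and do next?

A sulfophenyl carboxylic acid has two exchangeable hydrogens, one on each acid group. Forming the singly charged anion removes one, so we expect one deuterium to remain, and 1.0063 Da is the right shift. Could we be looking at carbon-13 instead? That adds 1.0034 Da, about 3 mDa less, which good mass accuracy should distinguish, and its intensity would be no greater than in the ordinary run.

Could we run short of deuterium? Ordinary formic acid at 0.1% contributes only tens of millimolar exchangeable hydrogen against tens of molar deuterium or more, and a small aqueous injection is soon washed away from retained compounds. Moisture in the source could cause back-exchange, but fully exchanged standards argue against that. Time is ample as well, since acidic hydrogens exchange almost instantly, while ring and chain hydrogens should stay put over nine minutes in these mild conditions.

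Deuterated solvents might move the peaks outside our half-minute windows, but finding all five partners with corresponding fragments would settle that. Fragments that lose the carboxyl group may lose the label too, so we need not expect all of them to shift. The methanol hold uses costly MeOD after our targets have eluted, yet effluent probably carries strongly retained parent surfactants that could build up and suppress later injections. For so few runs, shortening it hardly seems worth that risk.

What remains is how much a count can tell us. It argues against isomers whose only exchangeable hydrogen is lost on ionization, but it cannot locate the ring on the chain or exclude every structure with two such hydrogens.

We should go ahead as proposed and, given those results, report one exchangeable hydrogen per anion and two per neutral molecule. Together with the formulas and fragments, that supports presenting all five as probable sulfophenyl carboxylic acids, with positional isomers unassigned.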